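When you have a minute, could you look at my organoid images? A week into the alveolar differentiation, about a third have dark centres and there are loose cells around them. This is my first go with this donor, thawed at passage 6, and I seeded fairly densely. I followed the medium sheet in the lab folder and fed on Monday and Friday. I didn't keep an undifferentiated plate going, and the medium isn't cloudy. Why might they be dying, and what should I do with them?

I can't see the images here, but my best bet is crowding and underfeeding, since dense cultures can exhaust their medium between Monday and Friday. Yellow medium and dark centres mainly in large organoids or mid-dome would support that.

If small, well-spaced organoids are dying too, suspect differentiation stress or poor recovery from thawing. Check the supplement concentrations and make fresh medium. LATS inhibitors can darken even growing organoids, but combined with CHIR99021 and growth factor withdrawal they can leave adult ones small and vacuolated. If that's your recipe, try the inhibitor in complete expansion medium, which gives a mix of AT2 and AT1-like cells.

Keep the plate, feed today and then every two days, and re-embed crowded organoids intact at half the density. Run a live/dead stain on one well, because dark centres can just be shed debris. If the rims are dying too, restart from an earlier vial.

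Next time, passage once after thawing, seed around 100 to 200 cells per microlitre of matrix, and keep an expansion well for comparison.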